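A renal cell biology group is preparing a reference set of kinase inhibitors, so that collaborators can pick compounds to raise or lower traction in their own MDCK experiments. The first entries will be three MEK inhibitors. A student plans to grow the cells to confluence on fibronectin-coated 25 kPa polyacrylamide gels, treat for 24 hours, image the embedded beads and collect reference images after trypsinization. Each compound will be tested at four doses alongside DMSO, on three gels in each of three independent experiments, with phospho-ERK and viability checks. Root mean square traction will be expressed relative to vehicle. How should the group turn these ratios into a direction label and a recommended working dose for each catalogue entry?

A ratio to vehicle describes what a compound did to this monolayer, whereas a catalogue label predicts what it will do in someone else's culture. Matched DMSO accounts for solvent effects, and the viability and phospho-ERK checks should exclude lethal or inactive doses. Trypsinization ends the experiment for each gel but should give a valid reference once the sheet has detached. The stiff gel keeps bead displacements small, although the resulting noise is more likely to pull ratios towards one than to reverse them.

The larger risk comes from confluence. Neighbouring cells transmit force through their junctions, so substrate traction reflects only the part they do not balance among themselves. MEK inhibition can alter contractility, but over 24 hours it can also slow migration, strengthen junctions and curb division, leaving fewer, larger cells than in the vehicle sheet. Traction could therefore rise relative to a crowded control even though the same drug lowers it in a small colony. Such a reversal is plausible rather than certain, but agreement among three MEK inhibitors would not exclude it, since all share these effects.

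The group should average gels within each experiment and analyse log ratios with the three experiments as replicates. The working dose should be the lowest that suppresses phospho-ERK, preserves viability and shifts traction beyond a preset margin, such as 20%, in the same direction in all three. Before a label is assigned, that dose should be repeated against vehicle on small colonies of matched cell number. If the directions agree, the entry can read "raises" or "lowers", with the ratio, interval, substrate and duration stated. If they differ, it should read "depends on culture format" and give both results. Compounds with no qualifying dose should be listed as "no consistent effect", without a recommended dose.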